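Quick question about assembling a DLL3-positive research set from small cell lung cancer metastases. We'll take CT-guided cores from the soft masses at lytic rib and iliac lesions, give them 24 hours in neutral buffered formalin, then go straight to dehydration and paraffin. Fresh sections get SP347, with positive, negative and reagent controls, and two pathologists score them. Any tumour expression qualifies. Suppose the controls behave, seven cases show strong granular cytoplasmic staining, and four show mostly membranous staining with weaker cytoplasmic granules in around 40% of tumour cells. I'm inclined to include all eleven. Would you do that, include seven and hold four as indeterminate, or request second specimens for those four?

SP347 staining was established on formalin-fixed, paraffin-embedded tumour, including small cell lung cancer, so the question is whether these cores depart from that material in any way that matters. The obvious concern with rib and iliac lesions is acid decalcification, which can damage epitopes and distort staining. These cores come from soft masses and go directly from formalin to dehydration, so that exposure never occurs. Twenty-four hours in neutral buffered formalin is ordinary fixation for a core, and fresh sections remove the concern about antigen loss on stored slides. The tissue therefore matches what the assay expects.

The staining pattern is the next consideration. DLL3 is a transmembrane protein that resides largely in the Golgi and cytoplasmic vesicles, and also reaches the surface of small cell carcinoma cells. Granular cytoplasmic and membranous staining are both expected, and conventional scoring accepts either. The four mostly membranous cases differ in the balance between two legitimate locations, and their weaker granules are further consistent with DLL3.

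Nonspecific signal from marrow elements or crushed edges is possible in such biopsies, but the staining described lies in tumour cells, is assessed by two pathologists and comes with satisfactory negative and reagent controls. Nothing stated points to an artefact. Expression in around 40% of tumour cells would matter under a high-expression cutoff, such as 75%, but the criterion here is any tumour expression, and 40% is far from that boundary. Heterogeneity might change the percentage in another core, yet it could not undo the expression seen in this one.

Holding four cases as indeterminate would impose a stricter rule than the one chosen and would bias the set towards strong cytoplasmic staining. Second specimens would cost time, and possibly another invasive procedure, without a result that could reasonably change eligibility. All eleven cases should be included as DLL3-positive.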